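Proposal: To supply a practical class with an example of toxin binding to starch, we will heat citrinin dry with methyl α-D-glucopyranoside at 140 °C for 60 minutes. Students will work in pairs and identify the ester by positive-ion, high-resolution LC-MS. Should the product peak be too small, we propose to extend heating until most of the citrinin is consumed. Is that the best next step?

Review: The fallback pushes a model compound harder and judges progress by lost starting material. But a model can favour different reactions from the material it represents, and driving it further may only make more of the wrong products.

Methyl glucoside is such a case. It degrades citrinin yet leaves little or no identifiable conjugate, and nobody knows why. Students could mistake destruction for binding, or conclude that starch binds nothing.

Please replace it with soluble starch. Dry 200 µg citrinin onto 100 mg moistened starch, keep the original heating, and digest in 2 mL water with 100 µL heat-stable α-amylase for 30 minutes at 95 °C. Include each ingredient heated alone. Since the intact ester is scarcely detectable, have students calculate citrinin plus sugar minus both water and CO₂, then extract m/z 369.154 and 531.207.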